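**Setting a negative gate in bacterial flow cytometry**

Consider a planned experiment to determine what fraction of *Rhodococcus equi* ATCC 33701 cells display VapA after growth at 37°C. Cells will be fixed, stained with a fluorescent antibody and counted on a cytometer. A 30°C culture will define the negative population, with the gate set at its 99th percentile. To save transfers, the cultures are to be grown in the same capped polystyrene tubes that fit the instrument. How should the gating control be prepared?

The control should be grown in glass and moved to cytometer tubes once the cells have been killed. Although VapA is undetectable in glass cultures at 30°C, some disposable tubes cause it to be made at that temperature. Strongly inducing polypropylene elevates vapA mRNA approximately 70-fold, and polystyrene can also induce the protein.

A percentile gate hides this problem. It calls 99% of the control negative regardless of how much VapA those cells carry. An induced control can therefore push the threshold upward and cause positive cells in every other sample to be missed.

Prepare the samples as follows:

1. Grow a starter overnight in glass, at pH 7 and 30°C.
2. Use it to set up glass tubes containing 3 mL of brain heart infusion at an OD600 of 0.1.
3. Give the gating control 18 hours at 30°C and 200 rpm. Treat the test cultures identically at 37°C.
4. Harvest and fix by a procedure validated to kill the bacteria. Plastic is acceptable from this point onward.
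5. Stain all samples together, and acquire them with the same settings.

Growing directly in instrument tubes requires a prior test of the lot. Inoculate at least three of them and three glass tubes from a single starter, hold them at 30°C, and include a glass positive control at 37°C. After 18 hours, compare their fluorescence distributions. If the plastic cultures match the 30°C glass cultures, the lot is usable, although glass should remain in every run because individual tubes may differ.

Rinsing is no substitute for this test, as water, broth and organic solvents do not dependably remove the activity. Where glass is prohibited, PTFE tubes also yield no detectable VapA protein at 30°C. Otherwise, draw the gate on the glass-grown control and apply it unchanged to the 37°C samples.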